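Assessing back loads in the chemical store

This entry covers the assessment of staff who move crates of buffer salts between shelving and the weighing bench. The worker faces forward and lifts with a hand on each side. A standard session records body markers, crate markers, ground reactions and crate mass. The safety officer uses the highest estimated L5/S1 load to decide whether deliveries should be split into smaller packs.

1. Fit six-axis load cells to both handles and record them alongside ground reactions. Forces calculated from crate mass miss the gradual handover between shelf and hands, which tends to overstate spinal peaks by up to about 25% and displace them towards pickup or placement.
2. Transform the measured forces, moments and application points into laboratory coordinates using the crate markers. Apply them throughout, omitting crate mass so that it is not counted twice.
3. For sessions without handle data, locate pickup and placement from crate height and divide that interval into quarters. Label first- and last-quarter peaks provisional, because a moving crate may still be partly supported.
4. Require the maximum vertical pelvis residual, the artificial balancing force, to stay below 5% of peak net external force. Apply the same limit to their root-mean-square values, but never alone, because averaging hides brief errors.
5. Validate peaks with instrumented lifts before consulting injury limits. Evidence on the bias is limited and mixed, so measure it here instead of subtracting a fixed percentage.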